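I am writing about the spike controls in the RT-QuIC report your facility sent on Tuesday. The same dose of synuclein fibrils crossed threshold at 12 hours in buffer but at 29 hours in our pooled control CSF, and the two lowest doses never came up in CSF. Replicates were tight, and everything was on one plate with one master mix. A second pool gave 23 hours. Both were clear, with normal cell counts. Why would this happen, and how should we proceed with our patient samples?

The likeliest explanation is that the CSF itself inhibits seeding. Lipoproteins and other proteins can interact with synuclein and slow amplification, although the effect depends on the assay, and CSF can even speed seeding in some. Their levels vary between donors, which would explain 23 versus 29 hours, and clear CSF with normal cell counts can still be strongly inhibitory. CSF also changes the reaction's salt content and pH, which may contribute if the buffer control wasn't matched. Tight replicates on one plate make a technical error unlikely.

Before using patient samples, I would spike both pools with a middle and a low fibril dose, testing CSF neat and diluted 1:2, 1:4 and 1:8 while keeping the seed per well constant. Include buffer, artificial CSF and unspiked controls. If artificial CSF is also slow, adjust the salt or buffering. If only real CSF is slow, choose the smallest dilution that restores low-dose detection. Confirm it on known positive CSF, because dilution also reduces a patient's own seeds. Pools hide individual differences, so also spike one dose into several donors' seed-negative CSF, and make the run long enough for the slowest.

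Then run patients in quadruplicate at that dilution, with a parallel low-dose spike. A negative whose spike fails is inconclusive and needs retesting at a further dilution. If inhibition persists, seed capture by immunoprecipitation is an option, though it needs validation.

Prepare any standards in pooled seed-negative CSF, and treat seed concentrations estimated from patient lag times as approximate at best, since inhibition alone can shift lags by hours.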